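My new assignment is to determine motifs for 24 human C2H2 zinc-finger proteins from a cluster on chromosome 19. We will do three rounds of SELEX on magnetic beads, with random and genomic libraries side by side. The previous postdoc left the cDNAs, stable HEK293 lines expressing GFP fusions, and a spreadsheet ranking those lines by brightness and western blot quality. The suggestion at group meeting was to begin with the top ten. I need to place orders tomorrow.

That ranking won't tell me which proteins will work. Productive and unproductive preparations overlap in brightness, and both usually show the right band. I can use it only to spot absent expression.

The bigger issue is the cells. Human protein from human cells sounds safest, yet I should expect only about four motifs from 24 lysates, compared with a dozen or so from wheat germ extract. Bacterial translation might give two or three. So tomorrow's main order is wheat germ.

First I'll move all the inserts into an SP6 wheat germ vector, with eGFP at the N terminus, making the long ones both whole and as isolated arrays. High-yield coupled reactions must supply 5 µL per selection per cycle, so two libraries and three rounds need 30 µL per construct, doubled for replicates.

Next I'll bind anti-GFP to protein G beads, at 1 µL of slurry per selection, block beads and plates with BSA for 15 minutes, and wash. Protein capture takes one hour at room temperature, after which I wash out the extract and template. The library then goes on for one hour in mild, zinc-supplemented buffer at pH 7 with around 140 mM KCl. After thorough washing I'll amplify, add fresh primers and nucleotides for a single extra cycle, and use mung bean nuclease to clear single-stranded products.

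Success means an enriched motif that holds up in another assay or, failing that, a replicate. A match to the recognition code would be reassuring, but I won't require one, and different fingers may give different real motifs.

My yield estimates are loose, because construct and protocol differences could explain part of the gap. I'll check by putting several matched full-length proteins and a known binder through both sources on one plate. Otherwise the stable lines stay frozen until something needs rescuing.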